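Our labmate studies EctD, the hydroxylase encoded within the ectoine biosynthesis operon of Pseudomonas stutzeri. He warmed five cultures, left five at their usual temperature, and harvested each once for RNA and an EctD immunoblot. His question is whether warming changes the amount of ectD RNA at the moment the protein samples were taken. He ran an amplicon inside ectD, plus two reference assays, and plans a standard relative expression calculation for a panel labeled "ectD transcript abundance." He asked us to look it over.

The thing to establish is whether any unmeasured gene is included in his conclusion. Had he asked whether warming induces the ectoine pathway, one amplicon would leave the answer open. Different parts of an operon's RNA can accumulate or disappear independently, and he would need each gene followed over time together with the product. But he is asking about ectD RNA at one harvest, and his amplicon lies in ectD. Nothing is serving as a proxy, so the planned calculation answers his question.

First, he should inspect the run. Each assay should give a single melt peak, water blanks should be clear, and controls lacking reverse transcriptase should show negligible genomic DNA. Dilution curves should indicate approximately a doubling per cycle, and warming should leave the reference transcripts steady.

Second, he should collapse replicate wells into a mean for each culture and normalize it:

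ΔCq = Cq(ectD) − mean Cq(references).

Third, he should compare the groups:

log2 fold change = mean ΔCq(unwarmed) − mean ΔCq(warmed).

A positive value means that warmed cells contain more ectD RNA relative to the references.

Fourth, he should obtain a 95% Welch confidence interval from the five ΔCq values in each group. Cultures are the independent units, however many wells he loaded. To express the result as a ratio, he can raise 2 to the power of the estimate and of each interval limit.

Finally, he should display the individual cultures and the interval next to the immunoblot, giving the harvest time in the legend. If the log2 interval spans zero, he should say that no change was detected and state how large a change remains compatible with the data.

His panel label already describes exactly what he measured. We recommend that he proceed with the existing plate data.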